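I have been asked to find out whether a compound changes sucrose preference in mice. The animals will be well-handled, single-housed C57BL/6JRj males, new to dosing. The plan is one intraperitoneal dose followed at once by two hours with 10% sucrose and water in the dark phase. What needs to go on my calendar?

First I must book about two weeks of daily vehicle injections, each just before a drinking session. Handling alone won't do, since even saline, when the injection is unfamiliar, makes these mice drink extra water, probably through stress. Preference then drops with sucrose barely changed, and I could blame the compound. Daily spacing is workable, though not proven best. I'll dose only once water on injected days is back at its uninjected level, keep a vehicle group that same day, and examine each bottle's volume before the percentage.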